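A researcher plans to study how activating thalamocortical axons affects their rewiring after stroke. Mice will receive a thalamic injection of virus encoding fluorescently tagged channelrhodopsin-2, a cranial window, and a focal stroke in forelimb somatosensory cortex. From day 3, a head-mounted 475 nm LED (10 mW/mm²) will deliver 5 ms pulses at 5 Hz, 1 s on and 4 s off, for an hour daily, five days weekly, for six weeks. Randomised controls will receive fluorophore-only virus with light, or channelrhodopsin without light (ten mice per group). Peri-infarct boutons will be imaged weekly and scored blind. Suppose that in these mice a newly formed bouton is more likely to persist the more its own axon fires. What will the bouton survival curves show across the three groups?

Let's count the dose. Five pulses every five seconds gives us 3,600 daily, each lasting 5 ms. The duty cycle is 0.5%, so mean irradiance is only 0.05 mW/mm² and heating is negligible. Superficial axons should receive enough light to fire, and four-second rests limit desensitisation.

Our real question is whether the added spikes matter against background. A healthy thalamic neuron averaging a few hertz fires roughly 100,000–400,000 times daily, so we would add only about 1–4%. If persistence followed daily totals alone at those rates, the curves would barely separate. However, peri-infarct axons have damaged circuits and are likely to be underactive. Against a rough 0.1–1 Hz, our added 1 Hz at least doubles firing during each session, in synchronous trains repeated over thirty sessions. Plasticity generally responds to such episodes, although we cannot derive the effect size from the supposition.

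We therefore expect new boutons to survive best in the channelrhodopsin-plus-light group, with the two control curves lower and overlapping, since neither gains evoked spikes. All three should fall fastest in the first week or so after bouton formation, then flatten, with the stimulated curve levelling off higher. The gap may be modest, and a null result would not refute activity dependence without evidence that firing rose appreciably.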